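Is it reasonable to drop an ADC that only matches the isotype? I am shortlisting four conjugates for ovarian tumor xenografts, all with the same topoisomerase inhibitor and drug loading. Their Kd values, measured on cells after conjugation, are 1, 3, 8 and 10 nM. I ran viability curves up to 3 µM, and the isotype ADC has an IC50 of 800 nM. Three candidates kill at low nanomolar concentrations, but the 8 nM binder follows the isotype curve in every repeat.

An ADC can outperform isotype in culture only if it occupies its target before nonspecific killing takes over. When background killing starts far below a binder's Kd, a good candidate can look inactive and still deserves animal testing. Your isotype IC50, however, is 100 times this candidate's Kd. Occupancy there is C/(C + Kd) = 800/808, or about 99%. The conjugate had ample opportunity to deliver payload through its target, and your 10 nM binder manages to do so. The negative result is informative, so drop it and advance the other three.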